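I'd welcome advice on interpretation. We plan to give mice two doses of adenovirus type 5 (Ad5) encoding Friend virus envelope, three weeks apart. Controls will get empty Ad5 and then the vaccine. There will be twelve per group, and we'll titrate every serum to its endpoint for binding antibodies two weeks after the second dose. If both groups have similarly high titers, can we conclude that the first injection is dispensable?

Two matching high readings would make most people suspect a saturated ELISA, but your endpoint titrations take care of that.

I'm more concerned that both groups receive an active ingredient of the step you want to drop. Whatever that ingredient does, it does on both sides, and the subtraction hides it. Your groups share an early exposure to Ad5, so a tie speaks only to the value of the envelope gene in that injection.

Empty Ad5 is not neutral. Ordinarily it reduces or abolishes a mouse's antibody and CD8 responses to antigens that Ad5 later encodes, which inflates the apparent value of priming. Friend virus antigens are an unexplained exception: binding antibodies can rise after vector exposure, even while CD8 priming is lost. If that happens in your mice, both groups could be benefiting from the first injection, and dropping it would lower titers. The evidence for this exception is thin and confined to one mouse strain, and results with other antigens vary across labs, so you need to establish the direction yourself.

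Add a group given buffer and then vaccine, on the same schedule and by the same route, as your primary comparator. Compare the empty-vector mice with it using mean log titers, two-sided tests and confidence intervals. If your original groups resemble each other and both beat it, vector exposure may explain much of the benefit. Make that comparison separately for any T cell or protection readout, as more antibody needn't mean better protection. Call the prime dispensable for antibodies only if the buffer-first mice come acceptably close to those vaccinated twice.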